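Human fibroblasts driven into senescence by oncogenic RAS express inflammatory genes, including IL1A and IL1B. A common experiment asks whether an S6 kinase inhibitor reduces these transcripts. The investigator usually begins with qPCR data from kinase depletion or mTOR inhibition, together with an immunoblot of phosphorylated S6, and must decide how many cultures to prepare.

Plan for a far smaller effect than those qPCR data suggest. Phospho-S6 does not track cytokine control here: depleting either S6K lowers cytokines while largely preserving it, whereas LY2584702 suppresses it but barely lowers IL1A and IL1B. Lacking compound-specific numbers, assume a reduction r of about 0.2 and calculate δ = −log2(1 − r). Prepare roughly 9.5(s/δ)² + 3 split inductions, where s is the standard deviation of paired ΔCt differences. Because the evidence rests on one compound in one model, check the assumption in a pilot.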